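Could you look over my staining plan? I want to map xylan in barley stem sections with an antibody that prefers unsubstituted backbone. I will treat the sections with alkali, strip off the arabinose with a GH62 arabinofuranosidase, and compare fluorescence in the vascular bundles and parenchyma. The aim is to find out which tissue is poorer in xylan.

You could call a dim tissue xylan-poor when its xylan still carries arabinose. In short grass xylan fragments, at least one GH62 leaves single arabinoses on neighbouring xyloses, whereas at least one GH51 removes them. Labs report differing outcomes, and the effect is not established for intact xylan. Test both enzymes on known fragments with adjacent and isolated arabinoses, then measure arabinose release from spare sections. For your map, stain serial sections given GH62, GH51 or buffer alone, and compare all three before ranking the tissues.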